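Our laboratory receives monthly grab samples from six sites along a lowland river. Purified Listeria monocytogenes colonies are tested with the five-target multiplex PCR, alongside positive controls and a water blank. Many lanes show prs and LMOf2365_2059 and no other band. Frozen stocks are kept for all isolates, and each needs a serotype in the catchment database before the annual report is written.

The usual key reads these lanes as 1/2b, 3b or 7, but some 4b and 1/2a strains in surface water give identical bands.

1. Record "PCR profile IIb" separately from serotype. The 4b clone ST782 lacks LMOf2365_1900, and some 1/2a strains have lost lmo0737 and gained LMOf2365_2059, all without changing their antigens.
2. Do not count a repeat PCR as confirmation, because the bands already reflect the genes correctly.
3. Sequence these isolates and cluster them with references of known serotype by core-genome multilocus sequence typing. Ignore the software's PCR-serogroup call, which reads the same markers.
4. Identify both lineage and clone. Lineage II points to 1/2a, but lineage I contains both true 1/2b and ST782.
5. Alternatively, test live cultures with full O and H antisera. Both are needed, since O separates 4b from 1/2b and H separates 1/2a from 1/2b.
6. Enter each serotype with its supporting method. Mark unchecked isolates "serotype unconfirmed" so that they do not inflate the 1/2b count.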